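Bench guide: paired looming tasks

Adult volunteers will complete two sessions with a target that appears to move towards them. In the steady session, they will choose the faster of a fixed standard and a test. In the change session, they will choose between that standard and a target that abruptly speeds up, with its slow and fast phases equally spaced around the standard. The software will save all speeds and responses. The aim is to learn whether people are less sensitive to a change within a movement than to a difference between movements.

1. Create a column for d, the fast-phase speed minus the standard V, and use it as the stimulus level in the change session. This choice has the largest effect on the answer. The obvious alternative, fast phase minus slow phase, equals 2d and makes someone with equal sensitivity look about 1.4 to 2 times worse. With adults and upward looming steps, that scoring shows a deficit, and the evidence for it disappears when d is used.

2. Code steady trials as Δ, the test speed minus V. Both sessions are now described by how much the two intervals differ.

3. Fit each volunteer's accuracy against d and against Δ, and read both curves at 75% correct. Thresholds are comparable only at a common accuracy.

4. Calculate d/Δ for each volunteer and a confidence interval for the group. With equal, independent Gaussian noise on the speed estimates, comparing opening or closing speeds predicts 1, while efficiently comparing the changes predicts 0.71. A value reliably above 1 therefore cannot be blamed on scoring.

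5. Add a labelled second analysis using 2d, so readers can see the physical size of the change. If Weber fractions are wanted, you can divide both thresholds by V. Dividing 2d by the slow phase would widen the apparent gap further.

6. Read a ratio near 1 as a lack of evidence for a deficit. Volunteers in this design most likely go by opening or closing speeds, but someone making poor use of the change could produce the same number.

7. When your claim depends on the cue, add a block whose base speeds vary widely between intervals. This spoils opening and closing speeds as guides, so sustained performance suggests use of the change itself.

8. Declare people less sensitive to change only if the entire confidence interval for d/Δ exceeds 1.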